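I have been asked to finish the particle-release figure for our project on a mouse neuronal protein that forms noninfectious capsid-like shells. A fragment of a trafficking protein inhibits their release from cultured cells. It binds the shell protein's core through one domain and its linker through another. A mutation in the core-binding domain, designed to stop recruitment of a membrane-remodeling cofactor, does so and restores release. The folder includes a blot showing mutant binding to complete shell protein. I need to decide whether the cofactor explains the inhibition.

What would that blot look like if core binding had failed too? It could look just the same, because the linker might hold the complex together. I therefore have evidence for at least one surviving contact, and I need evidence for each.

My priority is to compare both versions of the inhibitor on shell protein without its linker, without its core, and intact. I will use the release-assay plasmids, since a trimmed domain might respond differently to the mutation. If linkerless protein comes down only with the unmutated inhibitor despite similar inputs, two interactions have failed together. I would have to say that either or both could underlie inhibition. I can favor the cofactor only if both shell contacts persist.

Afterward, I can disable linker binding to see whether it matters, and compare binding with inhibition across truncations. A core deletion will test sensitivity only if particles still emerge, which I doubt. An unrelated particle using this cofactor will help reveal general disruption.

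Today's caption can say only that inhibition requires this residue.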